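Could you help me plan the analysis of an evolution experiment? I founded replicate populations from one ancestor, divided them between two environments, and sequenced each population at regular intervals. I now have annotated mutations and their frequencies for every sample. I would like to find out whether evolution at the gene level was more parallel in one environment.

Most people would first pool all time points and compute Jaccard similarity, intersection over union, between replicates' gene sets. However, mutations appearing only once tend to swell the union, and an excess in one environment can masquerade as weaker parallelism. Frequency cutoffs and chance corrections do not solve that.

Run that analysis, then rebuild the sets from individual mutations present at two or more time points in the same population and repeat it. Report how the difference between environments changes, and use the rebuilt sets for any claim about lasting parallel evolution.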